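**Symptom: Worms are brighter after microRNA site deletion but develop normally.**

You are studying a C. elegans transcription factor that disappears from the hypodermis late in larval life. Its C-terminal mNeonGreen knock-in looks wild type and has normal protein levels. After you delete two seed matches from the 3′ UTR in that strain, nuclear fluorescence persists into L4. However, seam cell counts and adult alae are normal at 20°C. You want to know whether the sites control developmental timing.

Make the same deletion in untagged N2 worms, and base your timing conclusions on those animals. Keep the mNeonGreen lines for measuring expression.

This matters more than any other adjustment. A fusion can be normally abundant and support development while being somewhat less active than native protein. Even a severalfold excess may then fall short of causing defects, however many tagged worms you score.

1. **Build matched lines.** Inject N2 directly, because outcrossing will not practically separate the tag from an adjacent edit. Keep both unedited parents.
2. **Keep deletions precise.** Make both singles and the double in each background to detect redundancy. A whole-UTR deletion can discard elements that promote expression.
3. **Quantify derepression.** Subtract background, then divide mutant fluorescence by tagged-parent fluorescence in the same cell type and stage. Use RT-qPCR to check that the edit affects mRNA comparably with and without the tag.
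4. **Choose conditions.** Pilot 15°C, 20°C and 25°C before settling on one.
5. **Grade all lines together.** For example, record alae as complete, gapped or absent. Comparable derepression with milder defects in tagged worms indicates interference.
6. **Check fusion activity.** Compare a direct target's transcript in N2 and the unedited knock-in.
7. **Challenge silent deletions.** Remove a parallel repressor and compare with the repressor mutant alone. Carry potentially lethal combinations with a rescuing array, and score progeny that have lost it.

Equal defects in a very severe genotype do not clear the tag, because masking seems strongest near the phenotypic threshold. Return to phenotyping the knock-in only if a moderate allele behaves alike in both backgrounds. This advice rests on a single protein and tag, so check any smaller or relocated tag in the same way.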